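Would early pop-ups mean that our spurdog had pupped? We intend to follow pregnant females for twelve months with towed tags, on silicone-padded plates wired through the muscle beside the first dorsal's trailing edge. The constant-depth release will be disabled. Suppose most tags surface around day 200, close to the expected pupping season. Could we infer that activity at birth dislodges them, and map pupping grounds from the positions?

**Best answer:** Many would suspect that resting females had tripped the constant-depth release, but yours is off. What remains is hardware hanging for months from flesh alone. Steady tension can move a fastening a little each day, so that attachments made together fail together without any triggering event.

Wires at your site migrate through the thin muscle, probably under towing drag, and six to seven months is when shedding is expected anyway. Your pupping grounds might just be wherever the harnesses fell off.

Mount the plates further forward, with the front wire through the cartilage where the first dorsal spine begins and the rear wire parallel through muscle. On the small amount of evidence available, this can hold for a year. Dissect a similar-sized carcass beforehand to find a path that avoids both the hard spine and the vertebral column. Retrieve any early tags you can, since plates and harness still attached point to pull-through.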